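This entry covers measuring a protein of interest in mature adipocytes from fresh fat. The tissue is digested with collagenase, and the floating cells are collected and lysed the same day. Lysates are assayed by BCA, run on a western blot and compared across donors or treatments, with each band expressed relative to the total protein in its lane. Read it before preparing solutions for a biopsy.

1. **Exclude bovine serum albumin (BSA) throughout, including digestion.** This matters most, because BSA persists through repeated washes and counts as sample. True load equals nominal load × (1 − f), where f is albumin's fraction of measured protein. Albumin can also bind antibodies at 60–65 kDa, mimicking GLUT4 (about 54 kDa).

2. **Make the digestion buffer.** Use 127 mM NaCl, 12.3 mM sodium phosphate, 5.07 mM KCl, 1.36 mM CaCl₂, 1.27 mM MgSO₄, 5 mM glucose and 50 µg/mL gentamicin, pH 7.4, with 0.05% collagenase I.

3. **Release the cells.** Shake minced tissue at 37°C for 45–60 minutes. Remove undigested pieces with 250 µm nylon.

4. **Wash three times.** Use DPBS with 5 mM glucose and 50 µg/mL gentamicin to rinse collagenase from the floating cells.

5. **Lyse.** Mix two parts cells with one part 1% SDS containing protease inhibitors. Spin at 14,000 × g for 10 minutes. Take only the aqueous phase, since lipid disturbs protein assays.

6. **Load about 10 µg.** Image total protein immediately after transfer, before blocking adds more.

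7. **Confirm linearity over 2.5–20 µg.** Divide each lane's share of summed signal by its share of summed load. Aim for ratios near 1 and a coefficient of variation below 10%. Replicates cannot substitute, because saturated signals look precise.

8. **Isolate a split biopsy with and without BSA.** Evidence that yield is preserved is slight, so compare recovery. Look for a heavy band near 60 kDa, probe for BSA and distrust bands that follow it. Validate separately before culture or functional assays.

9. **If BSA is unavoidable, wash thoroughly and normalize to a validated cellular protein.** Actin has the best support, but no reference removes false bands. Whether much longer washing clears albumin is unknown.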